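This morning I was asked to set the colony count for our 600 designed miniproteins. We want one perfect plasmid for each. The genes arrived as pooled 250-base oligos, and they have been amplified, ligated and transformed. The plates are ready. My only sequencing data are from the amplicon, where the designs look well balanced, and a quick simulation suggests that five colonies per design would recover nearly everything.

Cloning can make a balanced pool very uneven, even when every insert is the same length. My simulation is thus a best case, and I might get only half. That figure is poorly established, so I'll measure.

I'll sequence plasmids scraped from far more colonies than I intend to pick, keeping sister plates. Then I'll choose N picks by averaging 1 − (1 − u·p·q)^N over all designs, using scraped frequencies p, zeros included, and pilot clones for the usable fraction u and perfect fraction q. If recovery plateaus early, I'll reorder the missing genes, because deeper picking mostly finds repeats.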